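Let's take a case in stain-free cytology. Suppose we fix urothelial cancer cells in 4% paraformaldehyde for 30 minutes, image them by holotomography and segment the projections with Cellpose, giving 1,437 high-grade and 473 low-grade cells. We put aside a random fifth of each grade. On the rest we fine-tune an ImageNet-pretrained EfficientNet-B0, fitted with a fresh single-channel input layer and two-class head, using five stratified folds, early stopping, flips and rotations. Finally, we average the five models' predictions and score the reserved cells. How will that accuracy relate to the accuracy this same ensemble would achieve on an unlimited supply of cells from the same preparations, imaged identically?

Let's ask what separates our reserved cells from that unlimited supply. Both share the same fixation, optics and segmentation, and neither contributes to training or early stopping. If the network exploits a preparation artifact, that artifact helps equally in both, so it cancels in this comparison.

Could a lucky seed mislead us? A lucky initialization gives us a better ensemble, but we are keeping that same ensemble, so its advantage carries over to further cells. A lucky test draw does not carry over, but we can size it. We reserve about 382 cells, giving a standard error of roughly 1.5 percentage points at 90% accuracy, or 1.1 at 95%, with no preferred direction.

We might also worry that neighbours from one field land on both sides of the split. To inflate the score, field-specific features would have to rescue cells that morphology and preparation-wide features would otherwise misclassify. With distinct, individually segmented cells, that extra advantage is probably small.

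So we expect the reserved accuracy to be an essentially unbiased estimate of the unlimited-supply accuracy, usually within about two to three percentage points if performance is 90 to 95%. That holds for the same three-to-one grade mix, where always calling high-grade scores 75%. Performance on new preparations would be a separate measurement.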